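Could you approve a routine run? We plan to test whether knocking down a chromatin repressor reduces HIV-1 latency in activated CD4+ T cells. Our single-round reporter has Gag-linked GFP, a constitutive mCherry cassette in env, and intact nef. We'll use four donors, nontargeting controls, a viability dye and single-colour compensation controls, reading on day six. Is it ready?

Dying cells posing as silent ones would be the usual worry, but your viability dye covers that. My concern is the sequence displaced by your marker, since an edit can disrupt whatever shares its location. Deleting noncoding DNA, for example, can remove transcription stops too, possibly altering nearby genes through readthrough.

Your cassette sits in the tat/rev intron, where it can deplete Tat and Rev and create artificial latency. Cells short of both might stay dark despite the knockdown, and you would dismiss a real repressor.

The evidence across labs is mixed, so first compare spliced tat/rev, normalized to gag, after transfecting reporter and parent. Preferably switch to a cassette downstream of both second exons, even without Nef. Include several inocula, since higher ones reduce latency, and compare constructs and knockdowns at matched total infection.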